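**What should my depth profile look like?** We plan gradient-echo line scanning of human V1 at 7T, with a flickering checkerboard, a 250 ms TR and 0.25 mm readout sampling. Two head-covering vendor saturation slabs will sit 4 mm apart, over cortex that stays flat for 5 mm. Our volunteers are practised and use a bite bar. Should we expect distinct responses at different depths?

**Best answer:** Most people would worry about motion, but practised volunteers on a bite bar are about as still as you can get.

I'd look at how you are carving something small from between two large things. A selective pulse fades out over a distance that grows with the thickness selected, so thick slabs leave signal well inside their drawn borders. Your line will extend into curving cortex, and without phase encoding, different depths will be summed. Expect a smeared profile that could wrongly suggest that the layers respond alike.

Some set-ups give 7–9 mm at your gap, while others need overlapping slabs to get that narrow. Take phase-encoded images with functional timing, plus an unsaturated reference. Start at +4 mm and step down, entering overlap only while enough centre signal remains. Narrowing saturates the line itself, so about 6–9 mm is realistic. For your patch, use two sharp 15 mm custom bands, 3 mm apart, with two thick outer bands, which can reach about 4 mm.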